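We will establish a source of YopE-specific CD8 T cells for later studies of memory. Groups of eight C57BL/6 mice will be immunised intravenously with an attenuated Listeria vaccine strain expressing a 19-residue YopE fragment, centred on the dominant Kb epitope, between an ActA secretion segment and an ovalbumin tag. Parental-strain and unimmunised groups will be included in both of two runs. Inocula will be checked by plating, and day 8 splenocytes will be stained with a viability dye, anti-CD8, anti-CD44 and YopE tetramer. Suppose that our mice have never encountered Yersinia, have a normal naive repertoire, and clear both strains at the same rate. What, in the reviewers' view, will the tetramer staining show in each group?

Let's follow the epitope from the bacterium to the cytometer. Could the fusion keep it from being presented? The ActA segment directs secretion into the host cytosol, where proteasomes feed the class I pathway. A 19-residue fragment is unlikely to fold into anything that blocks export, and centring the epitope keeps about five native residues on each side for cleavage and trimming. Presentation would have to fall drastically to prevent priming against such a strong epitope, and nothing in this arrangement suggests that.

Next we have the ovalbumin tag, which is also an antigen if it includes SIINFEKL. That peptide uses Kb too, so the two responses could compete. However, both epitopes are made in equal amounts, Kb is plentiful, and Listeria readily primes several specificities together. We might lose some magnitude, but we should not lose the response, and ovalbumin-specific cells should not bind the YopE tetramer.

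Then we come to the stain. Anti-CD8 antibodies can weaken or enhance Kb tetramer binding, depending on the clone. With titrated reagents and tetramer added first, this is unlikely to hide or mimic a day 8 response. The parental group would also reveal nonspecific binding to activated cells, while the viability dye removes sticky dead ones.

So we expect a distinct tetramer-positive, CD44-high population in the YopE-vaccinated mice in both runs, at a rough estimate of a few per cent to ten per cent of splenic CD8 cells. Parental-strain mice will have more CD44-high cells than unimmunised mice because they respond to Listeria, but their tetramer staining should remain at background, roughly 0.1% or less. Unimmunised mice will also be at background, since naive precursors are too rare to resolve without enrichment. That gives us the intended source of YopE-specific cells, which will be effectors at day 8 and need several more weeks to become memory cells.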